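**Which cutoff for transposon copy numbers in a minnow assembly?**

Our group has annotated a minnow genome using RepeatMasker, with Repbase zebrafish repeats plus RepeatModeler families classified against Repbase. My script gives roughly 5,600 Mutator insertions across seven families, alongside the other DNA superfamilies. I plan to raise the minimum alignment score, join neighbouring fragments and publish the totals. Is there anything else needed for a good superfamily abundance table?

**Best answer**

What matters most is whether those seven families are Mutator-like elements (MULEs) at all. Their names come from the library, and Repbase has carried zebrafish Mutator entries with no MULE transposase support. Your RepeatModeler families may have acquired their names from those same entries. A perfect match to a misnamed consensus survives any cutoff, so the whole row is at stake.

1. Pull out the consensus for every contributing family.
2. Make six-frame translations and compare them with reliable transposases from diverse MULE clades and other superfamilies, especially the related hAT and P groups. Keep the questioned entries out of this reference set, or they will confirm themselves.
3. Profile-align the candidates to a curated DDE domain alignment, for instance in MUSCLE. **This is the deciding step:** the catalytic triad and the conserved blocks around it must line up. Put doubtful sequences that align into a maximum-likelihood tree, and omit those that cannot be aligned.
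4. Use structure only as corroboration. MULE target site duplications are usually 8–11 bp, but terminal inverted repeats may be missing or hundreds of bases long. A zinc finger is insufficient.
5. Keep families with no identifiable transposase unconfirmed, unless they share ends and target site duplications with a validated family.
6. Run tBLASTn against the assembly with one transposase from each known clade, and put any new families through the same checks.
7. Count insertions from accepted families, listing other hits separately. If all fail, report "none confirmed" and move the 5,600 to a footnote. If you cannot do the checks, label the number "unverified".

Withhold some known, divergent MULEs from your references and make sure your procedure accepts them. Also revisit any superfamily missing from related fish, although horizontal transfer can explain such a distribution.

Avoid writing "absent". Decayed or nonautonomous copies may lack the domain, and these checks may leave the existence of vertebrate MULEs unsettled. Libraries change, so examine and cite the release you actually used.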